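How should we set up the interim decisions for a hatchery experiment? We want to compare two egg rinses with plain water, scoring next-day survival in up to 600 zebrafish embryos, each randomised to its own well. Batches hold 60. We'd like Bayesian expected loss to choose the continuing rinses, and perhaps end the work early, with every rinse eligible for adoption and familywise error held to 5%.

Shared-tank effects needn't worry you, since each embryo is assigned and housed separately. The delicate part is allowing a contender's record to close while it can still win.

Selection by expected loss tends to close records that look decisive, and small samples sometimes look decisive by accident. Leaving those accidents uncorrected is probably what drives up false positives in patient trials designed this way.

If you began choosing after one batch, 20 unusually hardy embryos could earn an ineffective rinse a permanent lead. For a hatchery this is a suspicion, which simulation at your own survival rates should settle.

Build the design on the understanding that dropping can exceed your error limit even with all 600 embryos and one final decision. First simulate a single stage of 600, revising the size or required improvement unless it has adequate power and error comfortably under 5%. Next allow dropping, with identical survival in all groups, and grow the opening stage by 60 embryos at a time until familywise error meets the limit. Check power once more. Tune early stopping last, taking the largest threshold that preserves both targets, and test that choice on a new set of simulations.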